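Picture a bright ring where you expected a filled disc. That is how the dye indocyanine green can look in narrow PTFE tubing under a photoacoustic scanner, which images light absorption. Its spectrum shifts too, probably because dye collects and clumps on the wall. A narrow container offers a great deal of surface to very little sample.

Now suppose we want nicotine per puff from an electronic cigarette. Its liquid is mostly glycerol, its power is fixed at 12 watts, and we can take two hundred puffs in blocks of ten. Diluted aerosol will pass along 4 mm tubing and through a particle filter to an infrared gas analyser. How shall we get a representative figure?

Again we have a dilute substance surrounded by surface. Individually slight attractions add up, and molecules that we imagine moving freely spend time stuck. Our tube and filter take the place of the PTFE, and nicotine that of the dye. But the scanner still sees dye on the wall, whereas our analyser sees only what leaves the tube. We would underestimate delivery.

And our wall acquires a coating. With heated-tobacco sticks, nicotine peaks can become smaller and later as a run proceeds, probably because condensate absorbs it, although ordinary cigarettes may show no lag. For this device, that is grounds for a test.

So begin with short, clean tubing and a fresh filter, and record at least ten blocks, writing none off as warm-up. Plot yield, tail included, and nicotine's delay behind a volatile gas, adding a tracer to the puffs if necessary. If yield sinks or delay grows, clean the path and repeat. Both should recover if deposits are responsible. Then take your figure from the earliest blocks of several clean runs, ending each before nicotine weakens or falls behind the gas, but accept it only if pad collection and chromatography agree, since even a fresh filter removes nicotine carried in glycerol droplets.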